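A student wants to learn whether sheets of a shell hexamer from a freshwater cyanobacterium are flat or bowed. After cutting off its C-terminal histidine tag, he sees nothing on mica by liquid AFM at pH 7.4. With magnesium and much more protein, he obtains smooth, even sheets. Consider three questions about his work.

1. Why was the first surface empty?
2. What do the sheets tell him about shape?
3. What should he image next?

1. Mica is negatively charged, so a protein may need a cationic tag to adsorb. He removed that anchor.

2. They leave the question open. Magnesium promotes direct adhesion, which can pull a bowed sheet flat.

3. He should image 50–100 ng of hexamer with its tag and linker retained, in MES at pH 6.5 without divalent cations. Mild acidity adds charge to the histidines, and the flexible attachment probably lets patches bend. Cross-sections through separate islands will show whether their rims rise, although that would not prove curvature inside cells.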